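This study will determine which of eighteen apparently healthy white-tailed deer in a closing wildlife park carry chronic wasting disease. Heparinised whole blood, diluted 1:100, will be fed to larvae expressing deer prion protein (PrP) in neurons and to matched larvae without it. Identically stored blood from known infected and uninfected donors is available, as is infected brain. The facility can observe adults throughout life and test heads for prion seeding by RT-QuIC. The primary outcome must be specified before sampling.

The primary outcome will be climbing decline, supported by survival. Infected white-tailed deer blood accelerates both climbing loss and death in deer-PrP flies without making heads RT-QuIC positive, so a seeding outcome would miss carriers.

A preliminary run will include coded known bloods, buffer and 1:100 infected brain, with heads assayed at 40 days. Failed brain controls, inactive infected blood, harmful uninfected blood or affected non-PrP flies will trigger troubleshooting.

Three groups of 15 age-matched, mated females per treatment will be tested repeatedly. The index is (N + top − bottom)/(2N), where N is all flies and the other terms are fixed-zone counts at a fixed time after tapping down. Deaths, recorded three times weekly, will be compared by log-rank test.

Lacking a validated cutoff, we will first try one slope against age per vial, set a threshold from known donors and test it on a separate blinded panel.

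Faster decline than with uninfected blood, restricted to PrP flies, will count as presumptively positive regardless of negative RT-QuIC. No effect will be reported as "not detected", since early infection weakens the response. Every positive deer will undergo lymphoid or brainstem immunohistochemistry.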